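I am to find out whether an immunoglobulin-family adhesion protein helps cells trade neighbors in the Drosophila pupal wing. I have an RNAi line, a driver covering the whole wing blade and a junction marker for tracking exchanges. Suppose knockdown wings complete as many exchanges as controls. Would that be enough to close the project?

Uniformly depleted tissue says nothing about places where depleted cells meet normal ones. Among pupal retinal cone cells, silencing Hibris in all four hardly matters, while silencing only the separating cells blocks some exchanges. Whether wings behave likewise isn't established.

I'll therefore generate marked RNAi clones and bin events by which cells are affected: separating, approaching or encircling, singly or in pairs. When wild-type groups have finished, I'll check whether any mixed bin fails more often than groups depleted along with their surroundings. The project stays open until I have that comparison.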